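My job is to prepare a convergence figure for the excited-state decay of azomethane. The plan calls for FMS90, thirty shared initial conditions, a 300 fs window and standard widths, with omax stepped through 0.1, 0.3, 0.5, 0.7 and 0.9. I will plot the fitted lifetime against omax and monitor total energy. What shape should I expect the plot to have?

I first pictured a curve falling to a plateau on the right. That assumes the horizontal axis measures permissiveness, whereas this quantity is used in two inequalities of opposite sign. With any such pair, one condition does most of the rejecting at the low end and the other takes over at the high end. Acceptance tends to be best somewhere between.

What gets accepted here is a child function, and without suitable children, population lingers upstairs. So I suspect a shallow U, with longer lifetimes at both ends. I can't deduce its depth, and azomethane might give a nearly flat line. If the right side does rise, reading the last point as the most accurate would overstate the lifetime. Good energy conservation wouldn't warn me.

I need to describe this figure as a sensitivity test. At spawning, omax is the minimum overlap between parent and child. After back-propagation, it is the maximum overlap between that child and the existing basis. Increasing it therefore cannot be relied on for convergence. I'll add runs at 0.4 and 0.6, and quote the lifetime at 0.5 if those three agree. If they don't, I'll count the spawns each test refuses. Slower decay at 0.1 or 0.9 will be labelled a probable artifact and left out of the uncertainty.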